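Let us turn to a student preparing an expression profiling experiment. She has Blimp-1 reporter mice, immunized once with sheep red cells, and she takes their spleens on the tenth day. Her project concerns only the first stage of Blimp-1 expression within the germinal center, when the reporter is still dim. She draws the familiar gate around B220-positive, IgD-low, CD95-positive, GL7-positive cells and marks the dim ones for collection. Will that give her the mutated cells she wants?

It will, and she should go ahead. You have to look beyond that gate when you also want reporter-bright cells, because GL7 appears to fade as Blimp-1 climbs, carrying mutated cells below the boundary. But remember that she wants only the dim stage. At that stage, the mutated cells still carry GL7. Dim cells without GL7 appear to be mostly germline, so widening her gate would dilute the sample. She sets the reporter threshold with wild-type germinal center cells, keeps the GL7 requirement, and sorts.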